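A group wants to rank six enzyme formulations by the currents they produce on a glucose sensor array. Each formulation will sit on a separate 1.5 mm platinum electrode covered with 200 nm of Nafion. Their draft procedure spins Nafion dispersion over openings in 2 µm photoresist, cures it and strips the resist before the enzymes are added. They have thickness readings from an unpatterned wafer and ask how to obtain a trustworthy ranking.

**Which fabrication choice could distort the ranking?**

The shallow resist could. Dividing 200 nm by a solids volume fraction near 0.003 gives almost 70 µm of liquid. Walls only 2 µm high probably surface too late to divide it, so stripping may tear the coatings. Currents would then reflect membrane damage as well as enzyme performance.

**How should the group make the array?**

They should begin with 15–20 µm resist, letting each pad dry in its own deep well. They then spin one part 5% Nafion in five parts isopropanol at 750–1000 rpm for 3–10 seconds and convection-bake at 120 °C for 20 minutes. Liftoff follows, with solvent, time and agitation worked out on a coupon.

**When can they compare currents?**

They can do so after inspecting the pads, since the recipe has only one laboratory's experience behind it. They should check for rims, gaps and bridges, reducing the deposit if bridges appear. Once thickness measured on the electrodes themselves is consistent, they can rank the formulations across replicate arrays.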